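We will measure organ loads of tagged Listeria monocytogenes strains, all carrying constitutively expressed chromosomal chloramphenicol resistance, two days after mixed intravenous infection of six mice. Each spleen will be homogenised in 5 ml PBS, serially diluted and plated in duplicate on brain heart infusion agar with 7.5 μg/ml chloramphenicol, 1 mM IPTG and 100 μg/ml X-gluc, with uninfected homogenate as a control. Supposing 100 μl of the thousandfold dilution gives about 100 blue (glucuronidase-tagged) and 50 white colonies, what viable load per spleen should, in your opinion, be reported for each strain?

Each colony tells me that a bacterium grew on chloramphenicol, and blue tells me that it cleaved X-gluc. I first wonder what else could give those signals. Spleen contains its own β-glucuronidase, but after a thousandfold dilution there is very little, and it would give a diffuse haze instead of discrete blue colonies. Untagged L. monocytogenes is glucuronidase-negative, so it should stay white. Resistant contaminants would need to number around a million per spleen to matter, which is implausible in a normally sterile organ, and the uninfected control checks both backgrounds.

Could the agar hide bacteria stressed by the host? Their chloramphenicol resistance is chromosomal and constitutive, so the protective enzyme is already present when they land, and 7.5 μg/ml is an ordinary selective concentration. IPTG and X-gluc are essentially harmless at these levels. At two days, Listeria in the spleen is generally multiplying well and recovers readily on rich agar. Even a twofold error would require half the cells to fail, and I see no reason to expect that, so I would apply no correction.

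The arithmetic is then simple. One hundred colonies from 0.1 ml at a thousandfold dilution means 10^6 CFU per ml of homogenate, which I multiply by 5 ml. The spleen's own volume adds only a few percent.

I would report about 5 × 10^6 CFU per spleen for the blue, glucuronidase-tagged strain and 2.5 × 10^6 for the white strain, totalling 7.5 × 10^6. If several strains in the mixture are white, that second figure is their combined load.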